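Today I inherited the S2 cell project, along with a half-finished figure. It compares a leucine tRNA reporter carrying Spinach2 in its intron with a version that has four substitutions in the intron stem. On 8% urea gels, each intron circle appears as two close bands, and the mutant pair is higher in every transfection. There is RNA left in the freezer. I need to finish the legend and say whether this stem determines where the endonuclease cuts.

Could I write "consistent with displaced cleavage"? No, because that favors something nobody has tested. Urea may leave a small circle structured, so four substitutions could retard it every time with the cuts unmoved. Even the paired bands may share one junction. I would suspect conformers or modified bases first, without claiming either. The frozen RNA can go into divergent RT-PCR, and I will sequence several clones per construct and map them onto the matching precursor. Only changed boundaries would justify mentioning displaced cuts. For now, the legend gets "slower migration of undetermined cause."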